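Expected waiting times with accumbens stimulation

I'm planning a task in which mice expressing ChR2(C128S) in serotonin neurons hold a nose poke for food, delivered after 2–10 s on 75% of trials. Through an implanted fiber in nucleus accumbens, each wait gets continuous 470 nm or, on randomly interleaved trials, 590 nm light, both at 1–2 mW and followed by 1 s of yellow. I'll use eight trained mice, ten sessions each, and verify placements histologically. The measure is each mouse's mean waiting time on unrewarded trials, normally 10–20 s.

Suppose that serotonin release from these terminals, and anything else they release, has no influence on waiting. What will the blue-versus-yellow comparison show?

Waiting times should be essentially the same under blue and yellow light. Each mouse should stay near its usual 10–20 s, with the eight paired differences scattered around zero.

Blue light will open the channel and promote release, but by your assumption that has no effect on waiting. The closing yellow pulse shuts this slow channel, limiting carryover, and random interleaving spreads satiety and fatigue across both conditions.

Any difference would then have to come from the light itself. Tissue absorbs blue somewhat more strongly, but 1–2 mW should warm it by roughly a few tenths of a degree at most near the tip. Yellow also warms it, so the difference is smaller still and unlikely to shift waiting measurably. Mice do see 470 nm better than 590 nm, but little light escapes from a deep implant, and colour predicts neither reward nor delay, so they have no reason to learn different waiting strategies. Expect a blue-to-yellow ratio close to 1.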